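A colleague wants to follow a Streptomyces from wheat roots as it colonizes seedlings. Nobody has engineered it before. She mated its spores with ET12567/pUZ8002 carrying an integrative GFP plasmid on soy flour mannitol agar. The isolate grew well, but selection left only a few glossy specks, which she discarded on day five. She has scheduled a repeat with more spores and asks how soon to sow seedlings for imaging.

Sowing should wait for a confirmed tagged strain, and extra spores may not deliver one. An agar can support healthy growth yet yield no exconjugants. She should repeat the mating on both casein starch and soy flour mannitol agar, each with 10 mM MgCl₂. Evidence across isolates is thin, so her own plates must decide. She should also try the methylating donor S17-1, which can yield over tenfold more. Those specks may have been exconjugants: next time, keep plates at least ten days, restreak such colonies on selective agar without added magnesium or calcium, and check integration by PCR.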